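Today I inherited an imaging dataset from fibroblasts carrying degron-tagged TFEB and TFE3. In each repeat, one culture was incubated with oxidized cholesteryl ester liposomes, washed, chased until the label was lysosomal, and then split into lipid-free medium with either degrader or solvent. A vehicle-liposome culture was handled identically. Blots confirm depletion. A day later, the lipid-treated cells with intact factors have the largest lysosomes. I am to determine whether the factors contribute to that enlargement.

My first thought is whether both groups got the lipid. Fibroblasts that lack these factors during exposure can take up less, even when fed, and then look protected because little cargo arrived. Results on that differ from lab to lab, so anyone using permanent knockouts should measure uptake and, if needed, adjust doses to equalize internal load.

But these cells were loaded as one culture, with both factors present. Depletion began only after washing, lysosomal delivery and splitting. Both arms therefore started with the same cargo, and there was none left outside to take up. I have no reason to calibrate separate doses. Any later difference in clearance is itself an effect after uptake.

I will do the ordinary analysis. I will segment all images with the same settings, average lysosomal area within each condition and repeat, and fit area = lipid + depletion + lipid × depletion, blocking by repeat. If depletion reduces the lipid-induced increase, I will report the interaction and its confidence interval as support for a contribution after delivery.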